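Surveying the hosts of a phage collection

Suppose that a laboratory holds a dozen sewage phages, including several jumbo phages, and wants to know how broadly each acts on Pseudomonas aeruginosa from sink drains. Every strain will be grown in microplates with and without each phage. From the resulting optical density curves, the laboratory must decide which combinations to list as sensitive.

The score should cover 24 hours. Certain P. aeruginosa jumbo phages lyse cultures only after the uninfected control has entered stationary phase. The conventional virulence index has stopped integrating by then and rates them very low.

The reason for the delay is unknown. It occurs in related Elvirus phages on their isolation hosts in plant-based LB and should not be assumed of every jumbo phage. Choosing a window requires no explanation, however, since lysis can be counted only if it falls inside that window.

Combine 200 µL of growing culture (OD600 0.1) with 10 µL of purified phage (2 × 10⁸ PFU/mL), and measure every 15 minutes. Calculate R as the infected area divided by the same strain's uninfected area. A workable criterion for sensitivity is R below 0.8 at 24 hours. Report separately when cumulative R first falls below 0.8, and inspect the plots for lysis masked by regrowth.

Finally, spot serial dilutions of a 10⁹ PFU/mL stock on 0.5% top agar, softened to 0.3% for jumbo phages to help reveal their plaques. Lower density alone does not prove multiplication, so list a host as confirmed only when single plaques appear.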